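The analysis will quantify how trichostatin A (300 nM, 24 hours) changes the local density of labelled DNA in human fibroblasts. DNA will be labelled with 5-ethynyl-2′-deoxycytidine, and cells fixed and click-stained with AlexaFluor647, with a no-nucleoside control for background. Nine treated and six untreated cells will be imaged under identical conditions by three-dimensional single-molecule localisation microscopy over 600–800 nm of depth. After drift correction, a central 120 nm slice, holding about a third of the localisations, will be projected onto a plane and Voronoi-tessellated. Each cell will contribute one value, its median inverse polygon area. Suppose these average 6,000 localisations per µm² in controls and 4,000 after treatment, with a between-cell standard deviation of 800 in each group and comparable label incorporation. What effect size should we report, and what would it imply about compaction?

Projection superimposes DNA from different depths, raising areal density and blurring small domains. Both groups, however, are sampled through the same 120 nm, so the thickness factor cancels in the ratio. The blurring need not cancel exactly, since it depends on chromatin structure, but the slice is thin relative to a nucleus and comparable to the axial resolution. Creating this difference artificially would require an effective slice about 50% thicker in controls, which is implausible with identical imaging and slicing.

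Detections per label could also differ. Incorporation is comparable, though, and missed overlapping blinks should mainly affect the denser controls, slightly understating the effect.

The result to report is a decrease of 2,000 localisations per µm², or 33%, giving a treated-to-control ratio of 0.67. The standard error of the difference is about 420, so the 95% confidence interval for the decrease is approximately 1,100 to 2,900 per µm². Cohen's d is 2.5, or about 2.35 after small-sample correction. Equivalently, the typical polygon area is about 1.5 times larger. This supports local chromatin decompaction after trichostatin A, expressed as a relative change in projected DNA density rather than an absolute packing ratio.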